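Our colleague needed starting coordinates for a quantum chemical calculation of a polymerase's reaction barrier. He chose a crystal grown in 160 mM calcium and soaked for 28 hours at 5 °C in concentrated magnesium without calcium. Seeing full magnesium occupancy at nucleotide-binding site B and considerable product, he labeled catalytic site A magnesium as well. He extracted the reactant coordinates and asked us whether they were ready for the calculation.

They are not ready, because the barrier could be computed from geometry that mostly belongs to calcium. Site A can retain about three-quarters calcium despite complete replacement at B and product accumulated earlier.

He should return to the diffraction data and refine A from 0.7 calcium and 0.3 magnesium, totaling no more than one, with ligand-like B-factors and independent site B and product occupancies. Retention is not established for polymerases generally, so he should vary the start and check anomalous density. If calcium persists, he needs calcium-free crystals or ones with verified exchange.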